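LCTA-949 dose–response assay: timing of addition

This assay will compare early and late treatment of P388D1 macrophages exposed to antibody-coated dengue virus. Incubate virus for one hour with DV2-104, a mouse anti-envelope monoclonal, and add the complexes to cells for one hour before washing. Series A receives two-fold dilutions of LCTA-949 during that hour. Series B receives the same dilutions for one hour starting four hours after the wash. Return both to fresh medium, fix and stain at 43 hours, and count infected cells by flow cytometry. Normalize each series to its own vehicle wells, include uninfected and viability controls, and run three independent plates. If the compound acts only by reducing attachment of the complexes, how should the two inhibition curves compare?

An antibody-coated virion in series A meets the compound while trying to bind a macrophage. If attachment fails, the wash removes it. In series B it binds unhindered, is internalized within minutes and has generally fused well before the compound arrives four hours later. The cell then makes viral protein that remains detectable at 43 hours.

That interval allows some secondary spread, which could let late treatment register. However, progeny emerge many hours after the compound has been removed, and with the enhancing antibody washed away they infect these cells poorly. Inhibition in B would require both substantial drug retention and substantial spread, an unlikely combination.

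The choice of DV2-104 could also influence potency, since antibodies differ in how they coat the virion. Both series receive identical complexes, however, so this limits generalization to other antibodies without altering the timing comparison.

Series A should therefore show a dose-dependent fall in infected cells, giving a sigmoidal inhibition curve if the dilutions span the active range. Series B should stay essentially flat, near 100% of its own vehicle infection at non-toxic concentrations, with no measurable half-maximal inhibitory concentration.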